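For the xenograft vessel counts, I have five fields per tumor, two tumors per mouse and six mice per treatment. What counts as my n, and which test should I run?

Your n is six mice per treatment, assuming each mouse received the treatment as a whole. Tumors and fields are subsamples that improve each mouse's estimate.

Average the five fields for each tumor, then average the two tumors to get one value per mouse, ideally in vessels per mm². The test then depends on your design:

- For two groups, use a two-sided Welch's t test, which allows unequal variances.
- For three or more, use Welch's ANOVA followed by Dunnett's T3 comparisons.
- If many fields or tumors are missing, consider a negative binomial mixed model of the raw counts, with treatment as a fixed effect and tumor nested within mouse as random effects. With balanced data, it usually adds little.

If the spread grows with the mean, log-transform the mouse values and report a fold change. Mann-Whitney is an alternative for two groups, though its p values are coarse at this size. Choose before looking at significance.

Plot all six mice per group and report the difference with its 95% confidence interval. Your legend could read: "Each point represents one mouse (mean of two tumors, five fields per tumor; n = 6 mice per group)."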